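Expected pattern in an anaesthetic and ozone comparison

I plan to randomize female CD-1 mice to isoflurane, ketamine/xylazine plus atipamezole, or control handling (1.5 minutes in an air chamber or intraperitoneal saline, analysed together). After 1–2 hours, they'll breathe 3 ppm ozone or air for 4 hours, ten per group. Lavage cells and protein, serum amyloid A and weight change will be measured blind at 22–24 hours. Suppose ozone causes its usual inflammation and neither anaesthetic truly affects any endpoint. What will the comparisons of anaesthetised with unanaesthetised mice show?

If neither anaesthetic affects any endpoint, randomized groups receiving the same exposure should have the same underlying responses. Residual sedation or cooling could in principle alter breathing and hence ozone dose, but that would itself be an anaesthetic effect, which the supposition excludes.

Pooling the controls could mislead if saline injection and brief chamber handling had different lasting effects. To matter, that difference would need to be appreciable against normal variation among outbred mice a day later. Both procedures are mild and brief, so this is unlikely, particularly beside four hours of 3 ppm ozone.

The comparisons should therefore show no systematic difference between anaesthetised and unanaesthetised mice, within either the air or the ozone groups. Ozone should increase lavage neutrophils and protein, raise serum amyloid A and cause weight loss to a similar degree under all three pretreatments, giving an ozone effect without an anaesthetic effect or interaction. Group means will scatter, and an isolated significant comparison could occur by chance. With ten mice per group, this pattern would argue against large anaesthetic effects while leaving small ones unresolved.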